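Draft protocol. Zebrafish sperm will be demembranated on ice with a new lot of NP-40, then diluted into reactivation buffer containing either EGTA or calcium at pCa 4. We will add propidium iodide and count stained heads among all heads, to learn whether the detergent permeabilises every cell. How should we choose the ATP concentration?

Comments. One recipe will serve two conditions, which can handicap whichever it suits less. A solvent picked to dissolve one photocatalyst, for instance, can hasten its rival's decomposition. Here, ATP that supports beating in EGTA can leave sperm motionless in calcium.

That misleads only when the measurement depends on movement. Your calcium samples may well lie still, but dye enters a permeabilised head regardless, and you count every head. No ATP titration is needed.

1. Demembranate in 20 volumes of buffer containing 0.5% NP-40.
2. Dilute into each reactivation buffer with your customary ATP concentration.
3. Add the dye and report the percentage of heads stained.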